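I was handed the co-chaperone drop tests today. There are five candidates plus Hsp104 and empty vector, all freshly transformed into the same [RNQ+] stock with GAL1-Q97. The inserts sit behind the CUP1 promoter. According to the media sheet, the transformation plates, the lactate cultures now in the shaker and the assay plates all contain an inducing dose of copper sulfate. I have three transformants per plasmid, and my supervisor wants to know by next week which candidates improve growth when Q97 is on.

Most people would spot straight from lactate onto galactose, so I should check whether anything argues against that. It can mislead when the suppressor and Q97 both depend on galactose. Aggregation then gets ahead of protection, and even Hsp104 may give just a handful of colonies. With that design I would preculture overnight in galactose and count the stray colonies on the direct plates against vector.

My inserts respond to copper, though, and the cells have been on copper since transformation. The candidates have had days to accumulate and act before any Q97 appears. A night in galactose is not needed to give them time, so I will spot directly.

I will equalize densities, make tenfold dilutions and plate all three transformants on selective galactose and glucose, keeping the copper in both. Glucose will show whether loading is even, and Hsp104 and vector will go on every plate. Anything that reproducibly outgrows vector on galactose goes on my list. Before calling those confirmed, I will retransform them and make sure they still express Q97.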